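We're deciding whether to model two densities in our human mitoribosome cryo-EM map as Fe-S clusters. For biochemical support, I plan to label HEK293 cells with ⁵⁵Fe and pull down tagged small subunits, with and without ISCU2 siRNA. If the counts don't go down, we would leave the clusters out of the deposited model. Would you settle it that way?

Don't omit them on that basis. ISCU2-depleted cells accumulate iron, which may raise counts despite real clusters. Results vary between labs, so count lysate and resin from bait and tag-only cells, with and without confirmed knockdown, and blot for recovery. A drop with steady background and recovery supports your assignment. If extra iron could be hiding a drop, co-deplete the ligating subunits mS25 and bS18m, confirming similar lysate ⁵⁵Fe. If counts then approach background, cite that as evidence of iron in the particle, and use the map to place it.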